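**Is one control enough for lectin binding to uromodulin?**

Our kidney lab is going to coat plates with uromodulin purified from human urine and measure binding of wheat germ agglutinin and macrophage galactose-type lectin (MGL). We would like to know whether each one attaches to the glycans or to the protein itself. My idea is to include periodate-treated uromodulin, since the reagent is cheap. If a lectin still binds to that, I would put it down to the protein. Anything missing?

**Best answer**

You are missing a PNGase F-treated sample, and surviving signal would not establish binding to the protein. Periodate leaves a chemically altered ligand, with new aldehydes and with any sugars that lack vicinal diols still intact. In plate assays, some mollusk hemocyanins bind more MGL after oxidation while binding less mannose receptor. That does not tell you the direction for uromodulin, so don't presume a drop or a rise with either probe.

Split one preparation into untreated, oxidized and digested portions. Dialyze them into the same buffer, coat at matching concentrations overnight at 4 °C, and run both lectins on all three, with 10 mM calcium chloride in the TBS for MGL. The digest still carries sugar, including O-glycans, but it lets you spot changes unique to periodate.

Should MGL go up, retest untreated and oxidized wells with galactose, mannose or EDTA. Blocking by everything except mannose supports sugar recognition.

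Order the enzyme, put all three forms on your first plate, and base a claim of glycan involvement on binding that falls after both treatments.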